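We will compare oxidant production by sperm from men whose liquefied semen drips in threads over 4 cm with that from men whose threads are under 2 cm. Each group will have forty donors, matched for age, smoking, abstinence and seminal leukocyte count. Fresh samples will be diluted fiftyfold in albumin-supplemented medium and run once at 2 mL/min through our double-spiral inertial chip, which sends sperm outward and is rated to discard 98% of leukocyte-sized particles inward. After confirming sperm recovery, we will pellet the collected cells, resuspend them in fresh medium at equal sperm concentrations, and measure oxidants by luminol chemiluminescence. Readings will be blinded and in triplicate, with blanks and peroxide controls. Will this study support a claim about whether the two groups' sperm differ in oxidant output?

Luminol reports oxidants from any cell in the tube, and an activated neutrophil can produce hundreds to a thousand times as much as a sperm. Matching seminal leukocyte counts equalizes what enters the chip, but we need what leaves it to be equal too.

Seminal antioxidants could differ between groups, although fiftyfold dilution followed by pelleting and resuspension should leave too little to matter. Centrifugation can itself stimulate oxidant production, but both groups get the same spin in nearly the same medium. Unequal sperm yield is handled by checking recovery and equalizing concentrations.

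The threads are more troubling, because they indicate elasticity, and the chip sorts by a balance of fluid forces. Dilution will bring viscosity close to that of the medium, yet long polymers can remain elastic when very dilute. At 2 mL/min, channels a few hundred micrometers across have shear rates of roughly ten thousand per second, so even a relaxation time of a tenth of a millisecond could add elastic lift and shift where cells focus. Leukocytes could then stray into the sperm outlet more often in the long-thread group. The 98% particle rating does not establish performance in that fluid, and good sperm recovery would not reveal the leak.

Suppose we start with one leukocyte per hundred sperm, each a thousand times as bright. Removing 98% leaves a signal equal to a fifth of the sperm's own, while removing 90% leaves one equal to all of it. Identical sperm would then read about 1.7 times higher in one group. Blinding, triplicates and forty donors would faithfully preserve that bias.

As it stands, the study would not securely support a claim about the sperm themselves. I am unsure how much elasticity survives dilution, but confident that a small leak would matter. We should deplete both groups' collected cells with anti-CD45 beads, then count residual leukocytes in the final suspensions, sensitively enough to detect one per ten thousand sperm.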